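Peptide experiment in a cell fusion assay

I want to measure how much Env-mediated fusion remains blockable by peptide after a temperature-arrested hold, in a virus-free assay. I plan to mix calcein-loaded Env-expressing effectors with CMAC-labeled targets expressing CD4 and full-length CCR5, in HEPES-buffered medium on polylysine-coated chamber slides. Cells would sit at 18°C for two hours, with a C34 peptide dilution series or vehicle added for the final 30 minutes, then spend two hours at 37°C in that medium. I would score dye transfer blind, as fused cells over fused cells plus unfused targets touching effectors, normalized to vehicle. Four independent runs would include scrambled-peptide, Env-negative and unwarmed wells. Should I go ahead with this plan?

We are asking whether gp41 still has to pass through a peptide-sensitive step after the cold hold. At 18°C, Env can engage receptors while fusion largely stalls, and C34 can block it until the six-helix bundle forms. Because the peptide stays present during warming, we also catch sites exposed only then. That would confound a claim about binding during the hold, but it fits a measurement of how much fusion remains blockable.

Now consider what the peptide touches. C34 is negatively charged, so polylysine could adsorb some and lower the free concentration at the dilute end. However, serum proteins, if present, would compete for that surface, and depletion matters less as the dose rises. It would mainly shift the apparent potency, whereas our answer comes from the plateau of the dilution series. Polylysine could also promote nonspecific contact or membrane damage, but the Env-negative wells would reveal any resulting dye transfer.

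The labels have their own chemistry. CMAC reacts with thiols, and Env function depends on disulfides, but the dye is loaded into the targets and reacts mainly inside them. Calcein can leak or be pumped out, yet the released form is charged and enters neighboring cells poorly. Any general loss of signal should affect vehicle and peptide wells alike. HEPES steadies the pH outside the incubator, and light-driven peroxide should be minor without prolonged illumination.

Finally, any fusion during the hold would masquerade as peptide resistance, but the unwarmed wells measure that directly. Counting only fused cells and targets touching effectors limits the influence of uneven pairing, while scrambled peptide checks for nonspecific inhibition.

I would go ahead as planned. I am fairly confident that none of these risks undermines the measurement, and that the inhibition plateau, read against the unwarmed background, will show how much fusion remains blockable after the hold.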